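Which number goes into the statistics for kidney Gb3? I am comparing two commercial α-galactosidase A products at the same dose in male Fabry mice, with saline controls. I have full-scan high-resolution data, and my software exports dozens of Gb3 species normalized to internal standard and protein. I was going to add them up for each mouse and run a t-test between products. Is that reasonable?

That could make different products look equivalent. Your total includes mono- and di-hydroxylated Gb3, which scarcely fall with enzyme treatment in mouse kidney. This shared remainder drags the ratio between products toward one.

Instead, make three sums per mouse, for zero, one and two extra ceramide hydroxyls. Run your test on the natural logs of the non-hydroxylated sums, then exponentiate the difference and its confidence limits to get a fold difference. Show each hydroxylated class separately against saline. That checks a pattern resting on limited evidence and reveals how much storage remains.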